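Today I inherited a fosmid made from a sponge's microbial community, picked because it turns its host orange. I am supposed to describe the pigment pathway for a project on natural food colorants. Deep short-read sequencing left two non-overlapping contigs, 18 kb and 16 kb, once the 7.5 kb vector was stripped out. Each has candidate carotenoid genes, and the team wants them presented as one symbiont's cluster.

I should resolve the entire circle before calling this a cluster. That means long reads with vector retained, spanning each backbone into unique flanks, followed by a confirming digest. My contigs could be independent inserts with a full vector copy at each boundary between them, an arrangement hidden when short reads merge the copies and trimming deletes them. Their 34 kb sum looks normal, but even with two backbones the molecule is a packageable 49 kb. Unless I find a vector-free join, I cannot claim that these genes are neighbors or share a symbiont.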